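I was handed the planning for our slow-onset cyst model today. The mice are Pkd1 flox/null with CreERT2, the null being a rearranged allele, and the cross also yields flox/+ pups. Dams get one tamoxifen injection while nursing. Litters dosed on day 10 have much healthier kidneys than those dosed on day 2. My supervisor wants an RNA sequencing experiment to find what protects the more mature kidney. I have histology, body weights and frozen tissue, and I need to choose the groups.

I should measure Pkd1 deletion for both induction days before choosing anything to sequence. With delivery through milk, measured deletion can go from roughly a quarter of alleles to around 1% within ten days of birth. Correcting for body weight would miss most of that fall. My “protective genes” could simply reflect kidneys with very few mutant cells.

First, I will use Cre-positive flox/+ littermates, since the rearranged null could distort copy counts. I need several litters per day because litter can dominate disease severity.

Second, I will run duplex droplet digital PCR at about 100 ng per 25 µL, with one amplicon between the loxP sites and one outside. Calling the inside/outside ratio R and its wild-type value R0, I get percent deletion from 200 × (1 − R/R0). Day 2 and uninduced samples go on every plate.

Third, I will set the detection limit from undeleted controls. I must plan for 1% or less on day 10, which shifts the ratio by 0.005 at most. A standard deviation of 0.02 would bury that. Anything within the noise gets reported as an upper bound that assumes no excised DNA remains.

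Fourth, I will confirm both ages with a recombined-junction assay, calibrated against known mixtures of recombined and unrecombined DNA. Excised circles can persist and make deleted alleles look intact. That bias might differ with age, though this is untested. At 1%, I expect about 170 junction copies per 100 ng, and I will merge wells to reach at least 100 positives, for about 10% counting error.

Finally, I will decide on groups. Evidence for the decline is narrow, so our own measurements must settle it. If deletion is comparable, sequencing can proceed. Otherwise, I will pilot lower day 2 doses to match day 10 deletion, and see whether the difference in disease survives before attributing it to maturity.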